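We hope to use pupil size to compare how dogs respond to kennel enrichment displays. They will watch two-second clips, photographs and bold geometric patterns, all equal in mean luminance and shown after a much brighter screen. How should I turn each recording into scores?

A brief constriction can vanish in an average or fall before a late window. In people viewing similar sequences, motion illusions produce such a dip within the first second, for unknown reasons. Dogs may differ, so plot pilot traces from onset.

Subtract the mean of the 500 ms before each display. Use the pilot to fix an early interval for fitting a slope, where a negative value means constriction. Report that slope with late and whole-display means. Don't credit an early difference to perception without controls matched for luminance, contrast and spatial frequency.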